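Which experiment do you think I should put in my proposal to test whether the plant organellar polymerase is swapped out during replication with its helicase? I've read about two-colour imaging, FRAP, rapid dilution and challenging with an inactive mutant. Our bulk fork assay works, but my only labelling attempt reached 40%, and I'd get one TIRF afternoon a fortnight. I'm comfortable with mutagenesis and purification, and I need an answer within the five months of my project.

Propose the inactive mutant challenge. It uses your working assay and your strengths, whereas ten or so TIRF afternoons with 40% labelling would make two-colour imaging or FRAP a gamble.

1. Spend the first six weeks mutating a catalytic aspartate and purifying the protein. Inactivate its exonuclease too, so it cannot degrade products, and confirm that it binds primed DNA normally but cannot extend it.

2. In months two and three, start forks with wild-type enzyme, then add buffer or mutant at 1, 3, 10 and 30 times its concentration, with matched wild-type chases. Follow product length over time on alkaline gels, using a labelled primer or a pulse label to track forks already running. Earlier stalling with more mutant can mean displacement or replacement after spontaneous dissociation. Compare with forks diluted to prevent rebinding: shorter products suggest displacement, while similar lengths suggest replacement.

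3. Include both enzymes premixed before assembly, to show that the mutant competes, and check whether it inhibits or stimulates the helicase alone. Extra polymerase may stabilise some helicases and mask exchange, so suspect this if mutant and wild-type chases both lengthen products. If the premix blocks synthesis but running forks resist, the polymerase is retained over that period.

That leaves two months for repeats and the rapid dilution comparison, which is also your fallback if the mutant misbehaves. Dilution asks whether the polymerase stays bound without competitors, so an enzyme can survive it and still exchange when challenged. Keep two-colour imaging as follow-up work for observing swaps directly.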